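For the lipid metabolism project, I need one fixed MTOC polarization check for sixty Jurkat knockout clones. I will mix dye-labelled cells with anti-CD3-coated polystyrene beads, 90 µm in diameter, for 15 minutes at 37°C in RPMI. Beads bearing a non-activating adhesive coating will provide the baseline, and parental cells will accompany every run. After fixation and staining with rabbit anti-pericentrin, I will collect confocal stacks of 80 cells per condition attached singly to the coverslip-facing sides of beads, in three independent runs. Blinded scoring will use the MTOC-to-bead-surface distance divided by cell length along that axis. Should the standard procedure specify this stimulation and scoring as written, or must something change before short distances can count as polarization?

A short MTOC-to-bead distance could reflect cell shape as well as directed movement. Jurkat cells spread on anti-CD3, and flattening brings everything closer to the surface. Dividing by cell length along the same axis removes that simple scaling effect. The large nucleus also holds the centrosome off centre, so some cells will score low by chance, but your adhesive beads measure that background along with any orientation caused by attachment alone.

The optics deserve more thought. A 90 µm polystyrene sphere refracts light strongly, and imaging through it could displace or obscure both the pericentrin spot and the cell boundary. You are selecting cells on the coverslip-facing sides, however, so light travelling through the coverslip reaches them before it reaches the bulk of the bead. Axial resolution is poorer than lateral resolution, but adequate for locating a bright centrosome within a cell several micrometres deep, and uniform axial scaling largely cancels in the ratio. The dye outlines the cell, including its contact face.

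Could the MTOC be responding to something else, or the axis be ambiguous? Scoring singly attached cells avoids competing contacts with neighbours. These beads are also far too large to engulf, so each cell meets a nearly flat surface with a clear perpendicular. Antibody on the beads could in principle attract the secondary, but the usual anti-CD3 clones are mouse antibodies, whereas your pericentrin antibody is rabbit, and a bead rim would not resemble a centrosomal spot.

A failed stimulation could make a clone look defective, but parental cells in each run would expose that. Fifteen minutes at 37°C is a reasonable time for polarization, and blinding and three independent runs address scorer bias and daily variation.

Specify the stimulation and scoring as written. I am confident that normalized distances shorter than the adhesive-bead baseline can count as MTOC polarization, with each clone judged against the parental cells from the same run.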